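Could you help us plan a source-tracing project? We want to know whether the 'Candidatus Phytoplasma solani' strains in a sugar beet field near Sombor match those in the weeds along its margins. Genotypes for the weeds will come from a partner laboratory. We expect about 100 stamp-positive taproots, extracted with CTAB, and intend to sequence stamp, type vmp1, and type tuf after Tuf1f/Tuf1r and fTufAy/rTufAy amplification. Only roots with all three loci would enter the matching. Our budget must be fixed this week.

Your three-locus requirement makes every beet depend on the standard nested tuf PCR, and in Pannonian sugar beet taproots that reaction is very weak or negative for nearly half of infected samples. You could lose more than 40 of your 100 roots, most of them with usable stamp and vmp1 results. A strain shared with the weeds could be among those excluded. I would budget for the following plan.

1. Purchase fusAF1, fusAF2 and tufBR1 together with the standard primers, and allow for rerunning about half of the extracts.
2. Perform the standard assay with positive and no-template controls, and save every clear product.
3. Amplify each remaining extract with fusAF1/tufBR1, then use that product as the template for fusAF2/tufBR1. This step makes the largest difference. It restores about nine tenths of the failures, leaving you with around 95 typed roots, although why the original assay misses them is still an open question.
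4. Cut the products from both systems with HpaII and, in a separate reaction, TaiI. Run the digests on 8% polyacrylamide with references for tuf-a, tuf-b and tuf-d. Make sure that your partner also recognises tuf-d, which accompanies the STOL stamp genotype and can dominate in sugar beet.
5. Sequence any tuf-b sample with a stamp genotype in the tuf-a cluster to identify tuf-b2, which the digests cannot tell from tuf-b1. Cut fusAF2/tufBR1 sequences down to the fTufAy/rTufAy region before aligning them with the weed sequences.
6. Report the few roots that fail both tuf systems and vmp1 as partial genotypes. Confirm again any new stamp sequence unsupported by another locus.

Ask your partner how many stamp-positive weeds lack a tuf result. The beet rates may not carry over to weeds, but the same rerun is the starting point for any gaps there. Put both primer systems in this week's budget, and do the matching after the reruns.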